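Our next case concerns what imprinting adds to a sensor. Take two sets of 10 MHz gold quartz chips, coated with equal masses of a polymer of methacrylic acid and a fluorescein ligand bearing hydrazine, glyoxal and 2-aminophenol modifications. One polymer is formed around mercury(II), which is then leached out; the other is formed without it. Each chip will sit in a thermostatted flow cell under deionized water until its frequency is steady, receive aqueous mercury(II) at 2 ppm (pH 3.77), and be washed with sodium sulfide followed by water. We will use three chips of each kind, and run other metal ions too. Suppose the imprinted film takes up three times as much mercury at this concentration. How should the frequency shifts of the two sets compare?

We begin with what the crystal measures. For a thin, fairly rigid film, frequency falls in proportion to added mass, by roughly 1 Hz for every 4.4 ng per square centimetre at 10 MHz. Our chips share the same frequency and coating mass, so a given amount of mercury should produce the same drop on either kind.

We also change the pH when we switch from water to sample, and we might wonder whether the film responds to that. A pH of 3.77 represents only about 0.17 mM acid, far too little to alter the liquid's density or viscosity appreciably. Within the film, carboxylic acid groups are already largely protonated in deionized water, which is itself slightly acidic from dissolved carbon dioxide. Protonating the remainder would tend to expel water and raise the frequency. Protonating nitrogen groups could draw in some water and counterions, but an imprinted network is cross-linked, which limits swelling.

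Both films also contain the same chemical groups and meet the same solution, so we expect any acid response to be similar in each. A shared offset would shift the ratio somewhat while leaving the difference between the sets intact. To obscure the comparison, it would have to rival the signal from a heavy ion concentrated in a film designed to chelate it, and we have little reason to expect that at this mild acidity. Our runs with other metals will also show how much the films respond to a dilute salt solution without mercury.

We therefore expect both sets to fall in frequency and to return towards baseline after the sulfide and water washes, with the imprinted chips dropping roughly three times as far as the non-imprinted ones. The extra shift is the binding that imprinting adds.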